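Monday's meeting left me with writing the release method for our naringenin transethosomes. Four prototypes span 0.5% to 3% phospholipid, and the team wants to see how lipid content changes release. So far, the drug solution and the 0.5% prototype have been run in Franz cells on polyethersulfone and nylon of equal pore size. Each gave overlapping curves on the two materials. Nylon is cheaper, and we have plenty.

The natural move is to call the materials equivalent and finish on nylon. But I have only seen the donors least likely to cause trouble. With six times the lipid, vesicles might build up on a membrane, and I would credit the slowdown to the formulation. Falling far behind the solution would even make the method look good.

I will therefore put all four prototypes and a matched solution on both presoaked materials, 3% first, in sets of six for eight hours. I need three numbers per cell. The rate is the linear slope of cumulative amount per area against root time, after correcting for sampling. The lag is that line's horizontal intercept, squared. Retention comes from assaying the shredded membrane after 15 minutes of sonication in ethanol.

Next I will divide each nylon rate by its polyethersulfone counterpart and attach confidence intervals. A ratio that moves with lipid content, or a reshuffled order, means membrane interference. A material that is slower, starts later and holds more drug is out. If both retain heavily, I will try PTFE. Speed alone proves nothing about accuracy, so I will also look for lipid in the receptor.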